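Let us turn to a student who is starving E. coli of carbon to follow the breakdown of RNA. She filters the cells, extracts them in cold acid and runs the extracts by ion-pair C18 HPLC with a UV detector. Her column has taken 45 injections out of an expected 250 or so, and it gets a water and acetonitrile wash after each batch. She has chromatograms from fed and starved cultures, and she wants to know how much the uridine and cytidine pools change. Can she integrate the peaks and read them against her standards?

Uridine and cytidine are nucleosides, so they carry no phosphate groups. That settles how we should think about her 45 injections.

If she were measuring ppGpp, that count would worry me. Its peak can split after only 30–50 injections, probably because divalent metals build up on the column and hold on to its phosphates. The explanation is inferred from the fact that EDTA restores the peak. For that analyte we would wash routinely with 50 mM EDTA at pH 8.0, and we might still need a separate anion-exchange run. But her compounds have no phosphates for the metals to hold. She can keep her ordinary wash and quantify just as she proposed.

So here is what she does. First, she makes sure that the column was equilibrated, which she can see from stable retention times across the batch. Second, she plots area against concentration for each standard, over a range that brackets her samples, and checks a blank for carryover. Third, she confirms each peak by adding the authentic compound to an extract. These nucleosides elute early, so she checks that they are resolved from their neighbors, as she would in any assay.

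Fourth, she integrates every chromatogram with the same baseline rules and converts the areas to amounts. Fifth, she allows for extraction losses, using parallel samples spiked before extraction. She subtracts the unspiked area from the spiked area and divides by the area of the same amount of pure standard. That gives a recovery for each compound, and she divides its measured amount by that recovery.

Finally, she normalizes to the quantity of cells harvested and compares starved with fed cultures across her biological replicates. Afterward, she rinses out the buffer, washes with acetonitrile and carries on using the column for as long as pressure, retention and resolution stay acceptable.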